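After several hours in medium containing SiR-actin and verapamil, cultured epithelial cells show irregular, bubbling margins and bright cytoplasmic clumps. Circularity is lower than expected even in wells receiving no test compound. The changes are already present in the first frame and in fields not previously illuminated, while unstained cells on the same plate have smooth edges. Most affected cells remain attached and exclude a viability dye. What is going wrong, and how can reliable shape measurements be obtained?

The staining itself is the likeliest cause. SiR-actin derives from jasplakinolide and stabilises actin, producing clumps and blebs that lower circularity. Verapamil increases its accumulation by blocking efflux and can also affect shape. Changes in unilluminated fields rule out phototoxicity.

1. Compare probe alone, verapamil alone, both and matched DMSO by phase contrast to identify the culprit.
2. Using fresh cells, since washout can be slow, switch to SiR-XActin, which binds more weakly and perturbs actin less. Use 0.5 to 1 µM for two hours without verapamil, and keep it in the medium because it washes out quickly. Lowering SiR-actin is unreliable, since even 100 nM can cause blebs within hours.
3. Effects vary with cell type, so accept only conditions where circularity matches unstained cells throughout the experiment.
4. If that fails, segment phase images with Cellpose, use a cytoplasmic CellTracker dye, or fix and stain with phalloidin.

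Repeat the affected experiments, because normalising to stained controls cannot remove interactions with your test compounds.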